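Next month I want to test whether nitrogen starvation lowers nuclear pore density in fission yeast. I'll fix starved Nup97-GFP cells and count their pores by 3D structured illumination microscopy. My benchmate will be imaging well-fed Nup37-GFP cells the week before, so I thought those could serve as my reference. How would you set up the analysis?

Borrowing a reference is tempting, but changing the tagged nucleoporin shifts counts reproducibly and could imitate a starvation response. Use Nup97-GFP for both fed and starved cultures, processed together in every replicate. Match cell cycle stage and spot detection settings. Express each nucleus's pores per surface area as a fraction of that replicate's fed mean. Then check total nuclear fluorescence per area in the unreconstructed images, and withhold any claim of pore loss if only the counts decline. Add your own fed culture to each booking.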